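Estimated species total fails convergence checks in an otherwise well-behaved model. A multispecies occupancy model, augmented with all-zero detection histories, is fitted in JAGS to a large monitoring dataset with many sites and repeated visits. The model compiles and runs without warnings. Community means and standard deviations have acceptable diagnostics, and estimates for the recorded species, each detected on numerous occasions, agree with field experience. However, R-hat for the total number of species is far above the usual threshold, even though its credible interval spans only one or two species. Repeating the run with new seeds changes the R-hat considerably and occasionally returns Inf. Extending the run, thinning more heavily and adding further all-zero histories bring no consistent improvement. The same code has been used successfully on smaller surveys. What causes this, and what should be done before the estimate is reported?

Most likely, the inclusion indicators are mixing very slowly because virtually nothing was missed. The species total, N, then sticks at or just above the observed count, and chains stuck at different values give a huge or infinite R-hat even when the community parameters converge. Smaller surveys give wider intervals but tend to mix better. Check your prior on the inclusion probability, omega: this happens in JAGS with Beta(0.001, 1), and other priors may behave differently. One plausible, unconfirmed reason is that an indicator can switch off only while its species occupies no sampled site, which is rare with many sites.

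Alternatively, the chains may mix adequately but N is almost constant, since R-hat becomes erratic as within-chain variance approaches zero.

1. Tabulate N by chain and inspect the traces, using unthinned draws if possible. If all chains favour the observed count, with brief, scattered excursions, the problem is the diagnostic. Long stays at different values indicate poor mixing.

2. Compare the proportion of draws above the observed count across chains, with Monte Carlo errors. A difference such as 0.1% versus 0.4% can upset R-hat without affecting your conclusion, whereas 5% versus 40% matters.

3. Check omega alongside the community parameters. Aim for R-hat below about 1.01 and effective sample sizes above 400.

4. Even if the chains agree, start them with the augmented indicators all off, all on and mixed, because chains stuck at the observed count can look precise. Should they stay apart, sum the latent states out of the likelihood, using Stan or NIMBLE, and recover N afterwards.

If the chains agree from these different starts, keep the fit. Don't count on longer runs to cure sticking. More thinning or augmentation won't help, as N is already well clear of its ceiling unless you added very few histories. Report the observed count, the posterior median and interval, and the probability that at least one species was missed. Give R-hat for N separately from the continuous parameters, along with the chain frequencies. If sticking persists, say so, because the interval and that probability are then unreliable.

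The narrow interval assumes that missed species resemble the recorded community, so it says nothing about species your method can scarcely detect.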